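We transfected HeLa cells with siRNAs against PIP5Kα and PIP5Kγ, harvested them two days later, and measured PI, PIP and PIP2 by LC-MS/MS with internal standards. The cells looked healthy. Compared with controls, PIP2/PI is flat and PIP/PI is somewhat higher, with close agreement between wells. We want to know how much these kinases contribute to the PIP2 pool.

Each peak area is the product of cell number, lipid per cell, recovery and instrument response. Dividing by a matched internal standard removes the last two factors, leaving:

Corrected signal ∝ cell number × lipid per cell.

Dividing corrected PIP2 by corrected PI then cancels cell number, which explains the close replicates. PI per cell does not cancel. Comparing treatment with control therefore gives:

Fold change in PIP2/PI = fold change in PIP2 per cell / fold change in PI per cell.

Suppose PI and PIP2 both fall by a fifth while PIP holds steady. PIP2/PI becomes 0.8/0.8 = 1, and PIP/PI becomes 1/0.8 = 1.25. Product seems preserved and substrate seems to accumulate, although neither is true. Combined PIP5Kα/γ knockdown can lower PI in viable cells. How much, why and in which lines are unknown, so check your own cultures.

First, recover the missing term. Divide PI by its internal standard alone and compare identically seeded cultures within each experiment, using counts or protein to help separate fewer cells from less PI per cell. Keep the ratios only if the confidence interval excludes a PI shift that would change your conclusion.

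If PI shifts, express each lipid against its standard and an independent input measure. This brings back noise, so estimate the coefficient of variation (CV) from controls. Detecting a fractional change d with 80% power takes about 16 × (CV/d)² replicates per group. A CV of 0.25 and a d of 0.20 require 25. If your data cannot resolve the change, report it as undetermined.

Then give PI less time to move. Titrate a pan-PIP5K inhibitor in cells for about 30 minutes, expecting micromolar doses and staying below its solubility limit. Recheck PI and confirm with a second compound, remembering that related compounds can share off-target effects. Consider compensation only once PIP2 abundance is shown to be maintained.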